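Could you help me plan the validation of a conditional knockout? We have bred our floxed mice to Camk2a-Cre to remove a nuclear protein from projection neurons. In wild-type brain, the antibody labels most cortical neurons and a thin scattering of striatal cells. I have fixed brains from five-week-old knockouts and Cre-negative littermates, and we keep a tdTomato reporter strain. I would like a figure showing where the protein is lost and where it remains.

Give those scattered striatal cells the most attention. They may be cholinergic interneurons, and you should treat them as targeted until shown otherwise. Checking cortex alone would miss their deletion. Adult CaMKIIα staining cannot clear them either, because even brief Cre expression removes a gene permanently.

1. Look up which Camk2a line you own. With BAC iCre, expect recombination in around four of every five striatal cholinergic cells. Support for that estimate is slim and confined to rostral dorsal striatum, and other lines may differ.
2. Double-label control sections for your protein and choline acetyltransferase (ChAT). Calculate f as double-positive cells divided by protein-positive cells. Also divide double-positive cells by ChAT-positive cells to learn how much of that population expresses it.
3. Breed the driver to your reporter. Calculate r as the proportion of ChAT-positive cells containing tdTomato. Find each cell in the ChAT channel first, since these rare neurons disappear against the labeled spiny neurons.
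4. Predict the remaining share of positive nuclei as 1 − f × r. For example, f = 0.95 and r = 0.8 leave about a quarter. This assumes that old protein is gone and other expressing cells keep the gene.
5. Count positive nuclei per square millimeter in cortex and at matched striatal levels in both genotypes, averaging within each mouse. Your locus may be deleted more or less efficiently than the reporter.
6. Score ChAT cell density independently. If it holds while the protein disappears, the neurons have survived deletion. If it falls, investigate cell death and ChAT downregulation.

Put cortical protein, striatal protein and ChAT density side by side in the figure. Should both regions show deletion, you will need a more selective manipulation, such as viral Cre in cortex, before calling any phenotype cortical.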